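Two fly drivers, both billed as targeting GABA neurons, give the same change in larval size, so you hastily credit GABA neurons. But these genetic switches act in different populations, each only partly GABA-positive, and one includes insulin-producing cells that regulate growth. Whatever a label picks up tends to inherit its name.

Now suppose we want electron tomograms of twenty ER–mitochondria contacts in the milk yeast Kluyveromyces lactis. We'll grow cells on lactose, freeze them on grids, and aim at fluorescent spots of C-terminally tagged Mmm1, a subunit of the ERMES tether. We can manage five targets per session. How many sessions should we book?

Before dividing by five, notice that one signal chooses every target. Anything else carrying that signal will be chosen too. Mmm1 is our driver, and because it is anchored in the ER, it could cluster with no mitochondrion nearby. Four sessions might then leave us short.

In Saccharomyces, about a quarter of cells with this kind of fusion contain foci lacking both mitochondria and detectable partner subunits, even though growth and average counts can look normal. Nobody knows why, and in our yeast it is only a suspicion. So image a pilot culture with a mitochondrial matrix marker and a second subunit, taking whole-cell stacks at 0.2–0.3 µm steps, and measure the fraction of Mmm1 foci that pass both tests. Then aim only at verified foci, or switch to tagged Mdm34 with the matrix marker. With targets selected that way, book four sessions plus your usual allowance for damaged grids.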